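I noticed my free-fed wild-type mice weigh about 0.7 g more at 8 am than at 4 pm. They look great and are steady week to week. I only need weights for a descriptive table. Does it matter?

No, that's a normal daily rhythm. Mice do most of their eating and drinking in the dark, so on a standard light cycle they are full of food and water at 8 am and emptier by 4 pm. A swing of 0.7 g is about 3% of an adult's weight, which is unremarkable.

For the table, weigh everyone within the same hour or two on the same balance. Report the mean, SD and n by sex and age, and give the time of day in the methods. If you already have a mix of morning and afternoon weights, they're fine for description, provided one group wasn't always weighed earlier than another.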